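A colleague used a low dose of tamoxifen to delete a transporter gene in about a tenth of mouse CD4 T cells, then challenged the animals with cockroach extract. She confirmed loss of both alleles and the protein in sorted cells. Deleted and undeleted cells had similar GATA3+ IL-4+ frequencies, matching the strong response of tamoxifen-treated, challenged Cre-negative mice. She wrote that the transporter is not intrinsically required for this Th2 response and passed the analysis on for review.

Her reading is sound. Agreement between deleted and undeleted cells becomes suspect when most cells lose the gene and the response collapses. The few intact cells may then lack IL-4 from their neighbors and fail as well, hiding an intrinsic requirement. Resolving that calls for mixed marrow chimeras with enough competent cells to revive the response.

In her mice, about nine cells in ten retain the gene, and they respond as strongly as cells in separate controls. The deleted cells were therefore tested in a functioning environment, and they differentiated. Chimeras would only recreate conditions she already has.

She should complete the usual analysis, pairing deleted and undeleted frequencies within each mouse and reporting the mean difference with its confidence interval. That interval shows how large a defect could have gone unnoticed. The figure should include the deletion efficiency and the Cre-negative values so that readers can see why the comparison holds. Her conclusion can go forward as no detectable cell-intrinsic requirement under this challenge.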